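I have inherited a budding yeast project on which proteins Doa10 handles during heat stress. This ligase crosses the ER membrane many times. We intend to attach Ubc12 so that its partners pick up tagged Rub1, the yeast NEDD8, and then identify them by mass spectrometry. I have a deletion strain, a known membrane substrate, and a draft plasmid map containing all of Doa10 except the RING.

A partner gives real signal only if the tethered enzyme transfers Rub1 onto it. Expression and correct location cannot guarantee that. A nearly intact membrane fusion can be almost silent, while a soluble piece can reach an anchored substrate.

I will therefore clone a small candidate cytosolic binding region and a longer version, both RING-free, beside the drafted construct. Only those that increase overall Rub1 conjugates and modify our known substrate will go forward. I am extrapolating from human AMFR, and fragments might miss recognition within the bilayer, so measured transfer will settle it.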